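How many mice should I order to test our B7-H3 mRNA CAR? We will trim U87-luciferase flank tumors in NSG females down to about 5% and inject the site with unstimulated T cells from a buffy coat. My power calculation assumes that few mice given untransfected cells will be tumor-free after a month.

That assumption fails here: unexpanded, untransfected T cells clear most or all of these tumors, leaving little difference to detect. Switch both arms to cells activated and expanded for about five days, transfecting a day before injection. Even then, anticipate remission in roughly half your controls. Treat at resection and five days later, imaging repeatedly on days 2–8. Your CAR may act outside this window, which comes from cells expressing three mRNA CARs, so track late outcomes too. Size the experiment on early log bioluminescence against same-donor mock cells.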